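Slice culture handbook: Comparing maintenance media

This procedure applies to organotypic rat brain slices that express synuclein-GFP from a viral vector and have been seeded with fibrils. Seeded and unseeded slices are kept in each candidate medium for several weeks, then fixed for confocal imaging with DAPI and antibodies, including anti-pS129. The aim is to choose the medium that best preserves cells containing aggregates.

1. Pick aggregates by intense, compact or flame-shaped GFP, because unseeded slices also fluoresce and should set your thresholds.
2. Reveal pS129 only after selection, retaining negatives. In transgenic mice this minority often has pyknotic nuclei, so excluding it could flatter a medium.
3. Identify hosts with GFAP and NeuN, because long-lived astrocytes can accumulate while neurons disappear.
4. Calculate pyknotic hosts over all hosts within each cell type, so that changing composition cannot mimic protection.
5. Compare pyknosis between pS129 classes and verify with TUNEL, because the mouse pattern may not transfer to rat slices.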